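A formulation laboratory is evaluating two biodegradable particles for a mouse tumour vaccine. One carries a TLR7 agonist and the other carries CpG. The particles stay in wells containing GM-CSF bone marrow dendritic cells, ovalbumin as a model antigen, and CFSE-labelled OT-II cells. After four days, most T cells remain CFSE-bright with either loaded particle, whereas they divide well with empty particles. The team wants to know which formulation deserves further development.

**1. What produces these CFSE profiles?**

Each profile reflects the balance of priming and suppression. These dendritic cells already present antigen well, and TLR7 or TLR9 stimulation makes them release nitric oxide and prostaglandin E2 (PGE2), which arrest and can kill T cells. An active formulation can therefore look worse than an empty one. Blocking NO synthase alone barely helps, and blocking cyclooxygenase helps modestly. Substantial rescue needs both.

**2. How should the team repeat the assay?**

Seed 1×10^5 dendritic cells and 5×10^5 labelled T cells per well in 48-well plates. Test vehicle, empty particles and each loaded particle with and without 25 μg/ml ovalbumin. Antigen-free wells matter because TLR7 stimulation can kill T cells without antigen.

From the start, run everything in four arms: solvent, 40 μM L-NMMA, 10 μM indomethacin, and both. Add an uninhibited series with 0.1 μM cognate peptide, which may separate formulations that abolish the protein response.

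Collect supernatants on days three to four for PGE2 and IFN-γ ELISAs and a Griess nitrite assay. Read CFSE, live counts and dead CD4 cells on day four. Particles may behave differently from soluble agonists, so verify inhibition and titrate against residual mediators. Divide each response by the antigen-only response in its own arm.

**3. Should the strongest rescued formulation go forward?**

That result is insufficient. A formulation with lower nitrite, PGE2 and suppression without inhibitors may expand T cells better in animals, although the evidence is narrow and correlative. Report both sets of results.

Check dependence on duration and precursor number by culturing 5×10^3 T cells with 1×10^5 dendritic cells for two weeks, refreshing the medium. Add congenic reference cells at harvest and calculate T cell number as (target events ÷ reference events) × reference cells added. Finally, compare immunised mice around day eleven, since day four can hide differences. Keep the inhibitors as assay tools only.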